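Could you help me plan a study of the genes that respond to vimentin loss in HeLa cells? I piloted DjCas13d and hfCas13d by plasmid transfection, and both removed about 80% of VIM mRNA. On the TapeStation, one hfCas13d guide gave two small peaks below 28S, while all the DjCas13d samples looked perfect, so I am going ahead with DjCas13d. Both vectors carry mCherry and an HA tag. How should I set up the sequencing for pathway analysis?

The usual approach is to take the enzyme with the tidiest RNA trace, but that can select the more damaging ortholog. DjCas13d can spare rRNA while disturbing hundreds of genes, which your pathway analysis would attribute to vimentin. hfCas13d sometimes fragments 28S yet tends to be cleaner, so those peaks should not disqualify it.

Settle the enzyme first, using your mCherry.

1. With backbones and spacers matched, and each enzyme's own direct repeat, transfect four wells per enzyme with a VIM guide and four with a non-targeting guide.
2. At 48 hours, measure knockdown and image mCherry at fixed exposure.
3. Subtract background and divide each enzyme's targeting signal by its own non-targeting signal.
4. At comparable knockdown, take the ratio nearest one, testing the enzyme-by-guide interaction by two-way ANOVA.

Support for this readout comes only from overexpressed targets, and your whole study depends on the choice. Include both enzymes in the first sequencing run, in triplicate against their own controls, and count genes changed in either direction. Then build your pathways on the cleaner enzyme.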